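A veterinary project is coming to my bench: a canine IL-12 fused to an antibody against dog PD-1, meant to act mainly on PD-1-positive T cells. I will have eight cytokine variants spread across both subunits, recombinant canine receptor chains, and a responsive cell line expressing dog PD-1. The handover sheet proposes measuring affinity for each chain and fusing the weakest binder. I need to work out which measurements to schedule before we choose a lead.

What I need is a variant that the antibody can make potent again, and affinity for one chain could mislead me. Mouse p35 Y163A/K166A binds isolated IL-12Rβ2 badly, yet attaches well to cells and gets essentially no boost from anti-PD-1 on PD-1-positive reporters. The p40 mutant that attaches poorly gets a large one. The contrast between the designs holds for mouse and human IL-12. It isn't established for these dog variants, so I'll let it arrange my queue without striking anyone off.

I'll book the cytometer first and compare all eight with wild type on intact cells expressing both canine receptor chains. They must be free of anti-PD-1, or I'd mostly be watching the antibody bind. I'll also check for residual signaling, since tethering a dead cytokine achieves nothing.

Poor cell binders that still signal get fused first, starting with any in p40. Each gets a matched irrelevant-antibody partner, and I'll titrate the pair on our line into the signaling range. Coinciding curves mean no rescue in that line. My lead will be a variant that is clearly more potent when targeted.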